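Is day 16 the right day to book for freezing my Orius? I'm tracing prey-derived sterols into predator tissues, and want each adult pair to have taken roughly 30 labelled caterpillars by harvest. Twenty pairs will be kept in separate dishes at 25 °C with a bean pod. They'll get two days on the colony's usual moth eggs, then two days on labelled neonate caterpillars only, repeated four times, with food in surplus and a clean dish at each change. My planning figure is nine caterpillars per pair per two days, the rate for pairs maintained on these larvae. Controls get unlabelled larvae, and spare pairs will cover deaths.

Four caterpillar periods at nine per pair gives 36, so you reach 30 as long as the average stays at 7.5 or above. That leaves room for a shortfall of about a sixth, equivalent to eight hours of feeding in each two-day window.

The clean dishes stop leftover eggs from competing with the larvae, and a brief transfer should cost little feeding time. Surplus prey makes searching unlikely to be limiting, even if some neonates shelter against the pod. The pod is also somewhere to lay, but Orius eggs need around four days to hatch at this temperature, so nymphs won't take your prey provided it goes out with the dish. Its plant sterols are shared by the controls, and its moisture helps the adults get by when they aren't hunting.

The moth eggs do more than keep the bugs alive between doses. They are rich, familiar and defenceless, so every pair will enter every caterpillar period well fed, and then face prey that wriggles and has to be subdued. Your figure of nine comes from pairs maintained on larvae, whose hunger and hunting have adjusted to that diet. Yours may coast on their reserves for part of each window, then return to eggs just as they get going. I can't tell how large that effect will be, but losing half a day each time would give 27 caterpillars, and losing a full day would give 18. The first might pass as roughly 30, while the second wouldn't. Spare pairs won't help, because they will have the same feeding history.

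I'd hold day 16 provisionally and count the sucked-out larvae in each dish at the day 4 and day 8 changes. If nearly all pairs have taken about 15 by then, confirm it. If they fall well short, use the observed rate to add whole cycles for labelled and control pairs alike: six per window means freezing on day 20, and five means day 24.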